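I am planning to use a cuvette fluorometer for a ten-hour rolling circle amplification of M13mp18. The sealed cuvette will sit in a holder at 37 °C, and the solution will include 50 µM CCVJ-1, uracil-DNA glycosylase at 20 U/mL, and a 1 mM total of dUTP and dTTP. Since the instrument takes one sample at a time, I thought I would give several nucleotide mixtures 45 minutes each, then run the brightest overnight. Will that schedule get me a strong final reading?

Those 45-minute screens would favor the wrong mixture. With this template and recipe, high dUTP leads for about 100 minutes, but mixtures containing under 2% give more fluorescence after prolonged amplification. Reading the solution in a cuvette leaves that chemistry unchanged.

Skip the short screens and load the cuvette with a reaction containing 990 µM dTTP and 10 µM dUTP. Start a second reaction with dTTP alone at 1 mM, and keep it in a dark incubator at 37 °C. After ten hours, read both with identical slit widths and detector settings. A clear excess over the dUTP-free sample tells you that the DNA is being labeled.

You can still compare mixtures with only one holder. Incubate 10% and 100% dUTP reactions beside the control, keeping the pool at 1 mM, and read each briefly at one hour and at ten. Only the later comparison bears on your goal.

Give the overnight slot to the 1% mixture, and let it finish even if the trace starts slowly.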